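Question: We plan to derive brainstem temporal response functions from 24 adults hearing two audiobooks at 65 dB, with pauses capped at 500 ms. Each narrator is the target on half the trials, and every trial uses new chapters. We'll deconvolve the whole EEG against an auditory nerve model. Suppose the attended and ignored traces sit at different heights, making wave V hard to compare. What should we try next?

Best answer: Look at what else in your stimulus provokes a response. You want something tiny and fast, from a recording that also contains occasional large, slow events. When those events are tied to the input, deconvolution spreads them over many lags, and when they vary by condition, each condition gets its own baseline.

Your pauses supply such events. Even at 500 ms, they evoke cortical offset and onset responses that depend on attention. These become a shift running through zero lag, which can make equal brainstem responses look unequal in either direction.

So find silences longer than 490 ms in each narrator's separate audio, and zero the EEG whenever either has one, keeping the timing intact. Deconvolve that same masked EEG for both talkers. Plot long negative lags, and compare wave V only once the baselines agree.

Change the chapter scheme before recording, too. Different stories from one narrator can give different response sizes, so play every passage once attended and once ignored, in counterbalanced order.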